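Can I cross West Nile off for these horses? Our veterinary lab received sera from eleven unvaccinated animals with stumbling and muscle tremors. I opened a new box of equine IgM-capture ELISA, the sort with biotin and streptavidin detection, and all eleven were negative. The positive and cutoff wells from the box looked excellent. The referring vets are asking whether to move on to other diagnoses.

Best answer: Not yet. Repeat them beside a known negative and an independently confirmed West Nile IgM-positive horse serum, preferably a consistently weak one. Believe the negatives only if that horse tests positive on the same run. Otherwise, refer the samples elsewhere.

Your excellent wells may contain biotinylated IgM, as some kits' controls do; the manufacturer can tell you. That material develops colour even with dead antigen or detection antibody, whereas a sick horse's serum needs both. A faulty box could therefore pass its checks and miss every infected animal.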